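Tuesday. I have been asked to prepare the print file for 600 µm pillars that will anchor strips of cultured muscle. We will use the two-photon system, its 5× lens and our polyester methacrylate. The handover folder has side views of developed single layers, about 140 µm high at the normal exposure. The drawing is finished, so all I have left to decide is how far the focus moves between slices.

Normally I would allow some overlap and enter 120 µm, but geometric overlap does not guarantee a stack that withstands solvent. Possibly only each voxel's core cures firmly. The real limit could be around five times smaller, with anything wider leaving stunted, bent or absent pillars. Turning up the laser or slowing down is unlikely to cure that. I will write 600 µm blocks at 10–100 µm spacings in 10 µm increments, develop them and inspect their profiles. I'll keep the largest spacing that consistently gives sound blocks near 600 µm, then test faster scans to shorten the job.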